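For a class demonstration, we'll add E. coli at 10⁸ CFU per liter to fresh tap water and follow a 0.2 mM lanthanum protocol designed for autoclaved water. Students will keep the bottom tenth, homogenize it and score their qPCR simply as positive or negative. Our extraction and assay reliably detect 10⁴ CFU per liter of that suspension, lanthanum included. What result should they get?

You're moving a method from pretreated water to untreated water, and such moves can undo a separation. Lanthanum alone may fail to concentrate bacteria from non-autoclaved tap water, probably for want of alkalinity, which is why 20 mM bicarbonate is normally added first. It may well fail in your class.

That changes a conclusion only if you need a quantity, or need enrichment to reach the detection limit. Your students need neither. With no enrichment, their suspension still holds about 10⁸ CFU per liter. Even if just 1% of the cells ended up in that tenth, it would hold 10⁷, a thousand times your limit.

They should get clear positives. Run the protocol as written, mixing for 20 minutes, settling for 60 and homogenizing the retained portion before extraction.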